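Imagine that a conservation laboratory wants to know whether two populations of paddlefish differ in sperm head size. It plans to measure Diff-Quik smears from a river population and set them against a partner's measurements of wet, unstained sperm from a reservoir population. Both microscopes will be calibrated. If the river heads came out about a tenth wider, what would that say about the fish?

A recorded width is the cell's original width, plus any change during preparation, plus any error in locating its edge. Subtracting one population's mean from the other's therefore gives:

observed gap = biological gap + difference in preparation effects + difference in edge errors.

Calibration does not remove the preparation term, so the supposed gap cannot yet be assigned to the fish. In fresh Russian sturgeon semen, standard Diff-Quik swells heads, while five-second steps avoid visible swelling but barely show tails. For paddlefish, this is a risk to check.

To isolate the preparation, make the biological gap zero by dividing one male's sample. Prepare one portion with Diff-Quik and another unstained and unactivated for phase contrast. Give a third the entire Spermac protocol, which shows heads and tails clearly in Russian sturgeon: 5 minutes of fixation, 15 minutes of drying at 37 °C, 1 minute each in A, B and C with tap-water washes, then air-drying.

Measure about 30 heads and tails per portion on coded images. Larger stained heads suggest swelling and smaller ones shrinkage, though small gaps may reflect drying or phase halos. Keep Diff-Quik if it matches the unstained cells, switch if only Spermac does, and compare both populations by the accepted method.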